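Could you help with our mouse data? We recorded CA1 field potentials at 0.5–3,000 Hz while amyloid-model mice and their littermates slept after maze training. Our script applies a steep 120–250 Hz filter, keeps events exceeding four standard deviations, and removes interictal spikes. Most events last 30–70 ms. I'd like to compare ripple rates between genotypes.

Your events are called ripples solely because they crossed a threshold after filtering. Bursts this short are spectrally wide, so strong 100 Hz gamma can get through, steep filter or not, and distort the genotype comparison.

At each envelope maximum, compute a Stockwell spectrum from the surrounding second of wideband data. Locate the distinct peak over roughly 65–400 Hz, avoiding mains harmonics. Tally events below 120 Hz and above 250 Hz separately for each mouse, then compare genotypes on all three rates.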